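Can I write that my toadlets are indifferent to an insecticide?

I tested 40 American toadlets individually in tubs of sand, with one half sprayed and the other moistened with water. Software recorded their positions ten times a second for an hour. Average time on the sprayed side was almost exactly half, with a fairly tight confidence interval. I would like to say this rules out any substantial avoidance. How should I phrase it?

Best answer: Where a toad spends its first hour can differ greatly from where it eventually rests. A product that looks neutral early can be strongly avoided across a day, however tight your first-hour interval is. Write, "We detected no avoidance in one hour, but this period was too brief to settle the question." Then film for about 24 hours, using infrared after dark, and compare the toadlets' percentages of time on sprayed sand with 50%. Four positions an hour will do. Spend your effort on covering the whole day.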